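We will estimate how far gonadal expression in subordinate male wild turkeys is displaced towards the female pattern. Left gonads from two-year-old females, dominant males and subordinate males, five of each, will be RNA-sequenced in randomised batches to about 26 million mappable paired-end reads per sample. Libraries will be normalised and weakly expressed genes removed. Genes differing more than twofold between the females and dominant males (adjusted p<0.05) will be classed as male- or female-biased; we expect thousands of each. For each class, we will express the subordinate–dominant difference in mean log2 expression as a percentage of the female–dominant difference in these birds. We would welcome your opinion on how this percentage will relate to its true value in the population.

The same dominant males are used both to select the genes and as the baseline for the comparison. Genes that happened to read unusually male-like in those five birds are slightly more likely to be selected, so regression towards the mean will make the subordinates look a little feminised even if they are not.

The size of this effect depends on noise relative to the sex difference. As a rough estimate, a between-bird standard deviation of 0.4 log2 units gives a standard error near 0.2. Ovary and testis differ enormously, so most of the thousands of selected genes would qualify whichever birds were sampled, and only those near the cutoff contribute appreciable bias. Averaged over a class, that is roughly 0.02 log2 units against a sex difference of perhaps 2 to 3, or about one percentage point at most.

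The percentage should therefore be close to its population value for both classes, within the ordinary sampling uncertainty of five birds per group. The proposed analysis is sound.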